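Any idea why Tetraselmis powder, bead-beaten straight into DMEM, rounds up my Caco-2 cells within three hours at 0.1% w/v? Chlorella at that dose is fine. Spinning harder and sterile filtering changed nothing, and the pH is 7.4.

My first suspect is soluble material dried onto the powder, possibly growth-medium residue. It varies widely between powders, and once dissolved it survives spinning and filtering. Simple osmotic stress is unlikely, since 1 mg/mL of even pure NaCl adds only about 32 mOsm/kg, which Caco-2 cells tolerate.

Wash before beating. Gently suspend the powder at 10% w/v in DMEM, pellet at the lowest speed that works and repeat, saving both washes. Resuspend to the starting volume and beat at 4 °C. Treat the Chlorella likewise, then titrate washed lysate, unwashed lysate and washes at matching doses. Toxic washes and a better-tolerated lysate indicate removable material, but compare protein and pigment too, since dried cells can leak. Ask the supplier about flocculants and preservatives.

If washing doesn't help, suspect proteases released by beating, which can round cells within hours, especially without serum. Next come membrane-damaging free fatty acids or lysolipids, which build up in stored or disrupted biomass.

Split one lysate and compare it untreated, heated at 95 °C for ten minutes, and passed through a 3 kDa filter. Make it at 10 mg/mL in PBS and dilute afterwards, so you aren't heating DMEM. Include a beads-only blank and check trypan blue uptake at three hours.

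If the rounded cells exclude dye and heating abolishes the effect, proteases are likely, so use heated lysate or include 10% serum. Blue cells and activity that survives heating point towards lipids. Rescue by 0.5% fatty-acid-free BSA would support that, and fresher powder processed on ice should help.

Activity in the 3 kDa filtrate suggests a small metabolite or remaining residue. If nothing separates it, try another lot and dilute in threefold steps to find a tolerated dose.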